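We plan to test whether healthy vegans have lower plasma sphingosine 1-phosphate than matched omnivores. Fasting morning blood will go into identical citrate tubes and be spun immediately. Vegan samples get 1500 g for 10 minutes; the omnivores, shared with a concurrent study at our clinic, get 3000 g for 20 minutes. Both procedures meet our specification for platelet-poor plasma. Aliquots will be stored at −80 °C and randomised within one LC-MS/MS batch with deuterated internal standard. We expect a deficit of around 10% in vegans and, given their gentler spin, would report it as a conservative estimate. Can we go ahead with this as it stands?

Calling the estimate conservative assumes that the gentler spin leaves more platelets, that these add S1P to the vegan samples on freezing and extraction, and that nothing raises S1P more in the omnivore samples. The first two steps are reasonable, but the last is not established.

Both procedures meet your platelet-poor specification, which limits the effect you are relying on. If that means the usual threshold of 10,000 per microlitre, at most about 4% of the original platelets remain, and the difference between groups could be much smaller. A platelet count also says nothing about S1P released before the cells were removed.

Meanwhile, omnivore blood will experience twice the force for twice as long. Red cells are a major source of plasma S1P and keep exporting it to albumin and HDL after collection, without needing to lyse. Those samples get ten more minutes in contact with cells, although packing limits the exchange, and harder pelleting may promote platelet release or slight haemolysis. Citrate does not prevent all of this. The omnivore plasma could thus contain fewer platelets but more S1P, creating an apparent vegan deficit, although labs have had mixed results on whether harder spins raise S1P. I cannot say which effect would dominate, but a shift of just a few percent matters when you expect ten.

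Fasting, identical tubes and immediate spinning remove other collection differences. Randomisation and the deuterated standard control analytical error, but cannot correct S1P that entered the plasma during processing. Nor can statistical adjustment help, because spin and diet coincide completely.

I would not go ahead as it stands, since the processing difference could inflate or even produce the deficit. Spin the vegan samples at 3000 g for 20 minutes too, with the same temperature, braking and time to aliquoting, and report the result without calling it conservative.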